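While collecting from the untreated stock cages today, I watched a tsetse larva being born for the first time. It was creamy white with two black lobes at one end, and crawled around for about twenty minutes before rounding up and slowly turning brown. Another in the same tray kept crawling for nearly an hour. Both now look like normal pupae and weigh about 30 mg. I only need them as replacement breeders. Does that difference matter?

No, that difference doesn't matter, and you can keep both as breeders. Twenty minutes and an hour are both normal crawling times. A larva is looking for somewhere to burrow, and how soon it settles depends partly on light and contact with its surroundings, so some wander longer on a bare tray. The black lobes are its breathing structures, and about 30 mg is a healthy weight for commonly reared species such as Glossina morsitans.

Handle them with the rest of your stock pupae:

- Let new pupae darken and harden before moving them, since they are easily damaged while soft.
- Keep them in a shallow, ventilated container at 24 to 25 °C and about 75 to 80% relative humidity.
- Label them with the deposition date and have them in an emergence cage by about day 25. Expect adults at around 30 to 35 days, with females usually a couple of days ahead of males.

When you come to breed from them, pair females about three days old with males at least a week old, which usually means taking the males from an earlier collection.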